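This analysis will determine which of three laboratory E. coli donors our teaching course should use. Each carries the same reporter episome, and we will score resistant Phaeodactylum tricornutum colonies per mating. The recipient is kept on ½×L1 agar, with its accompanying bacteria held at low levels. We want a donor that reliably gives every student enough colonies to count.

All recipients will first spend four days on ½×L1 agar plus 5% LB, illuminated at 18°C. Plain agar would provide about half the cells and half the exconjugants per cell, understating what each donor can deliver. A light bacterial load does not justify that loss.

After excluding overgrowth microscopically, we will pool the harvest, allocate 10⁸ diatoms per mating, and rank donors by mean colony count across independent batches. Because the gain is documented in just one strain, one donor will also receive equal numbers of recipients grown without LB.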